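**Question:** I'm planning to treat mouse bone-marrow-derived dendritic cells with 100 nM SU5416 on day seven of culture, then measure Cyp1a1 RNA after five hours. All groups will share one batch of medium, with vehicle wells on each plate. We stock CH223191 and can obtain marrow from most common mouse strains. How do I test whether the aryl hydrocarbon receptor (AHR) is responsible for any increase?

**Best answer:** People will warn about AHR ligands in the medium, but your shared batch and vehicle wells account for that background.

I'd think harder about letting a drug's failure count as evidence against its target. Some antagonists suppress only part of a receptor's range of ligands, so persistence of a response can reflect the chosen pairing.

Your stock antagonist and SU5416 may be such a pairing. In brief hepatoma reporter assays, 10 µM CH223191 can leave most of the response to 100 nM SU5416 intact, although it is AHR-dependent. The same outcome in your cells would invite a false "AHR isn't involved". Whether it occurs in dendritic cells needs checking, since no mechanism is established and labs report differing results.

Get marrow from AHR-deficient mice and wild-type littermates, and compare induction over vehicle in each. An AHR-dependent increase should disappear in the deficient cells. If you want CH223191 for later work, calibrate it in the wild-type cells first: run SU5416 down to below its EC50, with and without 10 µM antagonist, alongside 1 nM TCDD as the blockade control.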